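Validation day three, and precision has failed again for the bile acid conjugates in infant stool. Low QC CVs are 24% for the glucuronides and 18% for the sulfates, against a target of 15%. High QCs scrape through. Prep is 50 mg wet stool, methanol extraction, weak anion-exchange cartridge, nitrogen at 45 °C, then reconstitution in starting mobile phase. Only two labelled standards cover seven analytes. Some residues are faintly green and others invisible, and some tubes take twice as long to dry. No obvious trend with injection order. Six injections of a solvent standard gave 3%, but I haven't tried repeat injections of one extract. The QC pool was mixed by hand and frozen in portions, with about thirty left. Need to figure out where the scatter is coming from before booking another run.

My best bet is variable ion suppression that the two labelled standards aren't correcting, since the uneven colour suggests different amounts of matrix are getting through. Next is the hand-mixed pool, then inconsistent cartridge flow or leftover water, which would explain the drying times. The solvent injections only show that the instrument behaves without matrix.

First I'll check the existing data. If analytes with their own labelled standard are tight and the rest scatter, correction is the problem. If those scatter too, the pool becomes the main suspect.

Then I'll use six low QC portions, combining their methanol extracts and splitting that across six cartridges. I'll inject each once, then pool the leftovers and inject that six times. Scatter in the repeat injections means weak signal, integration or matrix build-up, calling for a longer column flush and a look at the peaks. Scatter only between cartridges puts it in the clean-up or drying. If both are tight, it's the pool or initial extraction, and I'll remake the QCs from bead-homogenised slurry.

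For cartridge scatter, I'll load at about 1 mL/min, wash with methanol, dry the beds for five minutes before eluting, and dissolve residues in methanol before adding the aqueous part. If that still misses 15%, I need more labelled standards, glucuronides first, before booking the run.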